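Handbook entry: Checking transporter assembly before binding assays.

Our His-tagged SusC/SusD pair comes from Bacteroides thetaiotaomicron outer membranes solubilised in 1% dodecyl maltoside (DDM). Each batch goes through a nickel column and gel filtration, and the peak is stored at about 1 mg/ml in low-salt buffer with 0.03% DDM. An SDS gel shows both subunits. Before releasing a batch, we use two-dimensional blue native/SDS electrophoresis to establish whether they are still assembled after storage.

Load this material by the ordinary procedure. Crude extracts of outer membrane vesicles sometimes need diluting in detergent buffer and reconcentrating on a 100 kDa filter, because excess lipid is suspected of smearing native gels. Here, two columns have already separated the complex from bulk lipid, so that wash would only cost time and protein.

1. Thaw an aliquot on ice and spin it cold to remove any aggregates formed during storage.
2. Measure the protein in the supernatant so that batches are compared at equal loads.
3. Just before loading, add Coomassie G-250 to about a quarter of the detergent concentration. For 20 µl, use 0.3 µl of 0.5% dye. The dye supplies negative charge for migration.
4. Run the native gel cold to preserve the complex, then denature the lane and run the SDS dimension to separate the subunits.
5. Look for vertically aligned SusC and SusD spots, which indicate that they travelled together. Treat the native mass as approximate, because soluble standards migrate differently from membrane proteins.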